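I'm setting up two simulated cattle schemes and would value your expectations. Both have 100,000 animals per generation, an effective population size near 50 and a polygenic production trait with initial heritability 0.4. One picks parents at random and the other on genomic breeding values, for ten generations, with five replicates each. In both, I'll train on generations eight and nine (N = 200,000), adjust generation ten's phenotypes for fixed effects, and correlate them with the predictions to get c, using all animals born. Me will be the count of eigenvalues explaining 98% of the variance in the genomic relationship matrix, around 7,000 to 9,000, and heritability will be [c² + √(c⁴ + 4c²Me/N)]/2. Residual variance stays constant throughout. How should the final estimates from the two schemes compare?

I'd expect a lower estimate under genomic selection, since the Bulmer effect and allele frequency changes reduce genetic variance while residual variance stays fixed. Random mating should lose only about a tenth of its genetic variance to drift, giving roughly 0.37 to 0.38.

Could the gap be an artefact, though? Selection can depress accuracy below what the formula assumes. But you validate on all animals born, and Me/N is only about 0.04, so reliability should be high in both schemes and the estimate is roughly c² + 0.04. Lost accuracy might shave off a few hundredths, probably much less than ten generations of accurate selection will. The selected scheme should finish clearly lower, mostly because its heritability really has fallen.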